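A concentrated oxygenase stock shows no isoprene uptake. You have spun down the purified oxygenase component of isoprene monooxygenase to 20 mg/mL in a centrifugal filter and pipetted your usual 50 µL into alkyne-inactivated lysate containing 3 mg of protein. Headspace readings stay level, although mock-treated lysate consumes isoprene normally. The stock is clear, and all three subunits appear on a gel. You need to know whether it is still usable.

Dilute the stock and retest before discarding it. You added about 0.33 mg per mg of lysate protein, and even 0.25 can hide good enzyme, probably because spare oxygenase ties up the lysate's limited coupling protein. Adding more is likely to make matters worse.

Aim for 0.1 mg per mg, which is 0.3 mg here. This guide is tentative, so also test 0.075, 0.15 and 0.6 mg with the lysate unchanged. Uptake at smaller doses shows that the stock is active. If none appears, try equimolar ferredoxin and coupling protein.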